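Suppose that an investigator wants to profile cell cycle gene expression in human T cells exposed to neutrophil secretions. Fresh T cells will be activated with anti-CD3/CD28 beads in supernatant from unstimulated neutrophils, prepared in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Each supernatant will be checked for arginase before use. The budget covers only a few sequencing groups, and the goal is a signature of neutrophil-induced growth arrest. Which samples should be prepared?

An arrest signature requires cells that are actually arrested, and a positive arginase assay does not ensure this. The enzyme is already abundantly active in 24-hour supernatant, yet that supernatant increases proliferation, as does supernatant collected within minutes. Arginine is depleted gradually, so suppression appears with 48 hours of conditioning and is complete with 72. Choosing samples by enzyme activity could therefore attach the label of arrest to cells dividing faster than their controls.

The groups should be defined by proliferation before any libraries are made. First, condition medium with 2.5 million neutrophils/ml for 30 minutes and for 24, 48 and 72 hours. Keep the harvests separate, because pooling would mix supernatants with opposite effects.

Second, prepare a duplicate of each culture with the arginase inhibitor nor-NOHA at 1 mM, added as conditioning begins. The inhibitor makes no difference at 24 hours, but it converts the 72-hour supernatant from suppressive to stimulatory. Cells grown in that preparation are thus a boosted group and cannot serve as a normal baseline.

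Third, incubate cell-free media with and without nor-NOHA. These supply the true baselines and allow any transcriptional effect of the transferred drug to be recognized.

Fourth, confirm the cause of arrest by including 500 to 1,000 µM arginine, or 100 µM of the alternative inhibitor INCB001158, throughout conditioning. Either should prevent suppression that is due to arginine loss.

Finally, activate the T cells in sister wells, using one set to measure proliferation and the other for RNA. Hold the T cell culture time constant, and label every sample with its conditioning time and measured response. The profiles will describe this medium, since the boost might reflect nothing more than a nutrient that the medium lacks.

For this budget, sequence four groups once their proliferation is verified: 72-hour supernatant with and without nor-NOHA, and the two matching cell-free controls. Derive the arrest signature from uninhibited supernatant versus drug-free medium, and analyze the inhibitor pair as stimulation.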